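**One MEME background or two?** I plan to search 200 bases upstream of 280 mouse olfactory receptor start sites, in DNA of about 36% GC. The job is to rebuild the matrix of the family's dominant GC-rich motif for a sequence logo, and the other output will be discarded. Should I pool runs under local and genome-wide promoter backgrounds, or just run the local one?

**Best answer:** You would be scoring sequences against a baseline that shares their bias, which can conceal any signal biased the same way. In these promoters, short AT-rich motifs such as homeodomain sites look ordinary under a local background and can drop out of the results. Anyone cataloguing the family's motifs should therefore search under both.

That loss may well occur in your run, but it falls on output that you are throwing away. Your motif leans the opposite way from its surroundings, so it stands out against an AT-rich model, and recovering the homeodomain sites would add nothing to its logo.

Run the local background alone. Build it from a few kilobases around your start sites, search the 200-base windows, and draw the logo from the GC-rich motif's aligned sites.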